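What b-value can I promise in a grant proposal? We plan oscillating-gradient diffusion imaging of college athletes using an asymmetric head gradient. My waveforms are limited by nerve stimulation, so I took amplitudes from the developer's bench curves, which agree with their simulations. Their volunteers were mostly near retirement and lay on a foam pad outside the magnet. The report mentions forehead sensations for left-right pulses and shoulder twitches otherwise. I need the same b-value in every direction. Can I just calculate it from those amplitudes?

You could end up promising about twice the b-value you can deliver. At fixed timing, b scales with amplitude squared, so losing a third of your left-right amplitude leaves less than half the weighting.

Such a loss is plausible. The forehead-stimulating axis has a threshold that increases particularly strongly with age and with footward displacement, perhaps 20 mT/m for each centimeter. Your athletes are young, and heads placed without imaging probably err outward because the shoulders prevent the opposite error. Matching simulations, or good agreement on the shoulder axes, cannot settle this.

Get the amplitude this way:

1. Spend your pilot scanner time on left-right first, with 20–30 volunteers of college age.
2. Position them in your actual RF coil at the greatest depth you will use. Measure the glabella's distance from isocenter on localizers.
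3. At several rise times covering your waveforms, work upward to first sensation, refine with small increments, and log its location. Do this again at 2 and 4 cm footward.
4. Fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, retaining those unstimulated at maximum output. P is the probability of sensation, τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and offset.
5. Evaluate G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for your athletes' ages at full depth. Half would feel that amplitude, so take a margin below it, then calculate b for the most restrictive direction.

Pool with the developer's data only after comparing at equal age and position. Any leftover difference divided by your position slope gives the displacement needed to explain it.

The sizes above derive from a single coil, so let your pilot determine the promise. Moving heads outward may recover some weighting, but expect distortion and resolution loss to stop you near 2 cm.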